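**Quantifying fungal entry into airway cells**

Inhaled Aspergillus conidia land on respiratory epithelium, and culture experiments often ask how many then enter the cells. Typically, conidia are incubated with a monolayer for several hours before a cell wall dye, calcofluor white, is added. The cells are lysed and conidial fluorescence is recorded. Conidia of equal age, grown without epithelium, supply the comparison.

Entry must be judged by location, because coculture can weaken calcofluor staining of conidia that remain outside. Cell-free standards stay bright, even at equal age, and can make slight uptake appear nearly complete.

Label the conidia before adding them. After incubation, fix the monolayer, stain its membranes with fluorescent wheat germ agglutinin, and image its whole thickness as a confocal z-stack. Use side views to distinguish fully enclosed conidia from attached ones. The percentage internalized is 100 × enclosed / (enclosed + attached).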